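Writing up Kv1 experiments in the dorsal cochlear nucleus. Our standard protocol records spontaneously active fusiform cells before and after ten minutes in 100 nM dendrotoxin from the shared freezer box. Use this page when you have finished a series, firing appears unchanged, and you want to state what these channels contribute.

Writing "Kv1 channels play no role" at this stage could mistake a spent reagent for a property of the neuron. Even correctly made frozen aliquots may lose strength in weeks.

1. Look up when your tubes were reconstituted. We aim to finish within four weeks, although the evidence for that deadline is slight.
2. Confirm that the batch boosts spontaneous inhibitory currents in Purkinje cells, using your usual reservoir and tubing. This matters most, because a date cannot establish activity.
3. Repeat with new toxin if older stock cannot be validated. Extra cells from the same box would carry the same bias.
4. For fusiform recordings, include fast synaptic blockers, because the toxin also affects transmitter release.
5. Adjust holding current so that the voltage between spikes is equal across conditions. Threshold may drop a mere 1.5 to 4 mV, which depolarization can offset.
6. Report confidence intervals alongside aliquot age, so readers can see what was excluded. Label the series inconclusive if activity is unproven or a meaningful effect still fits the data.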